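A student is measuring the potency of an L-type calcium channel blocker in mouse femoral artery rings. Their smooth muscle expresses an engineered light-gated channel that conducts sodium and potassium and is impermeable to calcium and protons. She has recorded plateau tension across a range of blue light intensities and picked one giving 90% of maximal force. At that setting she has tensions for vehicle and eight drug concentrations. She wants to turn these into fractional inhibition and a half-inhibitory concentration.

The calculation follows from the routes by which light raises calcium.

1. Light of intensity I opens the opsin, depolarizing the muscle and recruiting an L-type calcium influx, L(I). Call any calcium influx through the opsin itself D(I). Active tension is a saturating function of their sum, T = F(L + D).

2. A drug blocking a fraction b of the L-type influx leaves T = F((1 − b)L + D). Even complete block leaves F(D).

3. The greatest observable inhibition is therefore 1 − F(D)/F(L + D). If D alone nearly saturates contraction, a perfect blocker looks almost inactive.

4. This appears to happen with ChR2(H134R) in bright light, although the calcium route is inferred from pharmacology. That opsin also conducts protons and alkalinizes cells. With it, one must record light-response curves with and without 1 µM nifedipine and work below the highest intensity giving about 95% block, checking pH before exceeding 0.1 mW/mm².

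5. The student's channel passes neither calcium nor protons. Thus D is zero at every intensity, and there is no proton flux through the opsin. Her tension reduces to F((1 − b)L), which falls to baseline as block becomes complete. Light acts as a depolarizing stimulus, much as high KCl does, so she can keep her setting and analyze the data in hand.

6. She should subtract resting tension from every plateau and, for each concentration c, calculate inhibition as y = 1 − T(c)/T(vehicle).

7. She should then fit y = ymax/[1 + (IC50/c)^h], where ymax is maximal inhibition and h is the slope, and summarize the fitted values across animals.

The resulting IC50 describes inhibition of contraction under her stimulus. As in any tension assay, F is not linear, so a value for the channel itself would require calcium current recordings.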